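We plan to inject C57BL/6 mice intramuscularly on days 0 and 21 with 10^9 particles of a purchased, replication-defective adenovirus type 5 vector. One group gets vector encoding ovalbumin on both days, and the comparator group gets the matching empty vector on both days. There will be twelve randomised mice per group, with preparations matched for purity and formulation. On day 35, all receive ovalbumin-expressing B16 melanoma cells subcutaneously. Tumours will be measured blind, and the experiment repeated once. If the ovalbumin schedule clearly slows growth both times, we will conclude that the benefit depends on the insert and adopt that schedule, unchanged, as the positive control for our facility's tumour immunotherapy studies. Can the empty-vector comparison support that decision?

The decision requires that any difference between groups arise from the insert and that the schedule work reproducibly as given.

The vector does more than deliver a gene. Its capsid and DNA stimulate innate immunity, and residual viral gene expression adds to the adenovirus-specific T cell response. These effects could influence tumour growth, but both groups receive the same backbone and particle dose on the same days. Producer-cell residues and buffer could also act as adjuvants, which the matched purity and formulation account for.

The first injection is also expected to raise neutralising antibodies against the capsid, so the day 21 dose may express much less ovalbumin, although reported effects of prior vector exposure on responses to the encoded antigen vary between laboratories. This would undermine a claim that the boost is necessary or the schedule optimal. Neither is being claimed, however. If the first dose supplies nearly all the protection, the two-dose schedule still works, and that is the schedule being adopted.

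The insert, besides supplying tumour-matched epitopes, makes cells produce a foreign protein, which the empty vector does not match. A vector encoding an irrelevant antigen would help separate ovalbumin recognition from general effects of transgene expression. Yet both are consequences of the insert, so the stated conclusion holds either way.

Ovalbumin in the melanoma cells is itself immunogenic and could slow growth without vaccination, but both groups receive the same cells. Loss of ovalbumin expression would tend to shrink the difference rather than create a false benefit. Finally, without an untreated group, the effect of the backbone alone remains unknown, but a positive control needs only to outperform a defined comparator reliably. Randomisation, blind measurement and a clear effect in two experiments with twelve mice per group make bias or chance an unlikely explanation.

The empty-vector comparison therefore supports the decision, and the experiment should proceed as planned. If growth is clearly slowed both times, the benefit can be called insert-dependent and the schedule adopted unchanged as the positive control in this challenge model.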